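**Setting an endpoint**

How long must one wait before believing that nothing has happened? Toxoplasma survival is counted from the bare patches that the parasites make in a sheet of host cells. Certain mutants withstand the drug atovaquone but multiply so slowly that wells look empty at the customary week. Patches appear by about day twelve.

In Bacillus subtilis, the energy poison CCCP raises a stress response within minutes. Mycophenolic acid takes hours, probably because it acts indirectly, and seems feeble if sampled as promptly. The mechanisms differ, but each endpoint was designed for something faster than the thing being tested.

**Worked case**

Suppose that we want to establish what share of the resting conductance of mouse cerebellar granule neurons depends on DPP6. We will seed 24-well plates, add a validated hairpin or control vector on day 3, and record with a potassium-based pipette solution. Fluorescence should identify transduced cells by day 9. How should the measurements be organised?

We are seeking the full size of a response, and the only timing cue concerns a different, quicker process. A reading taken while the response is still growing will fall short. Fluorescence here offers the customary endpoint, and the loss of conductance is the slow patch or the gradual stress signal. Starting on day 9 would assign DPP6 too small a share.

It is a particular fact about these neurons that they remain electrically unsettled at days 8–10 and stabilise at about two weeks, when knockdown changes conductance much more. Maturation is probably responsible, though the evidence is thin and the size of the shortfall unknown. Matching ages corrects for drift without supplying the missing effect.

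We therefore record on days 14–18 from plating. Untreated parasite wells can be fixed early, but our controls are developing too and must be interleaved throughout that window. We accept the cultures as mature when controls fire repetitively and their resting potential and input resistance hold steady across days.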